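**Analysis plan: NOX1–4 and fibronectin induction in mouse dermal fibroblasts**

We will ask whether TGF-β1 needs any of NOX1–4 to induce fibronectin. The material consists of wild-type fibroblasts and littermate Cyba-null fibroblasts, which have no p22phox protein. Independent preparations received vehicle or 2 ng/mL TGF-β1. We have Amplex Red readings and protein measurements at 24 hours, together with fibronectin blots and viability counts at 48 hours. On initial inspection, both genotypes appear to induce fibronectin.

**Rationale.** A preserved response can mislead when only one oxidase has been removed. NOX4-null cells may lose their induced H₂O₂ rise while NOX1 sustains a higher baseline, with stable NOX1 expression and increased p22phox. That design calls for absolute rates, partner measurements and transient silencing of the remaining enzyme. Results on this vary among laboratories, so anyone using a single-isoform knockout should check their own cells.

Our cells lack p22phox itself, which NOX1–4 all require. None of the four can substitute for another, so we will use the standard genotype-by-treatment comparison without additional knockdowns.

**Steps**

1. We will confirm sample identities against the genotyping and immunoblot records. Each independent preparation will count as one biological replicate, with technical wells averaged.
2. We will compare viability across the four groups, applying the same exclusion rules to each.
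3. We will subtract cell-free blanks, convert fluorescence using the H₂O₂ standard curve, and report rate = H₂O₂ / (mg protein × hours) for every group.
4. We will quantify fibronectin within the linear range of the blot and normalise it to total lane protein.
5. We will model log fibronectin using genotype, treatment and their interaction, with preparation as a random effect.
6. We will report each genotype's induction and the ratio between the two, with 95% confidence intervals. The smallest biologically meaningful reduction will be fixed before fitting the model.

**Interpretation.** If the null cells induce fibronectin and the interval excludes a meaningful reduction, we will conclude that NOX1–4 are dispensable for this response under these conditions. A clear reduction will support a contribution from the group, without identifying an isoform. An interval covering both possibilities will be reported as inconclusive. Our conclusion will concern these four enzymes only, because mitochondria and other peroxide sources do not require p22phox.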